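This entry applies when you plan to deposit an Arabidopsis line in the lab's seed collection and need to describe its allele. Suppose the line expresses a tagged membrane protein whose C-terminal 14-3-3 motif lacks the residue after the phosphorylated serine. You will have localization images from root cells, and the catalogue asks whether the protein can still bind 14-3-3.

1. Do not answer from the images. In human TASK-3, this deletion removes most surface expression and impairs phosphorylation, yet the phosphopeptide still binds most isoforms at low micromolar concentrations.
2. Titrate synthetic parent and deletion phosphopeptides together against several Arabidopsis isoforms, because one isoform can miss retained binding.
3. Run parent, deletion and serine-to-alanine extracts on one Phostag gel, with and without phosphatase, because peptides cannot reveal phosphorylation in roots.
4. Record the phosphorylation result. If the deletion binds, enter its affinities. Enter "nonbinding" only for isoforms that bind the parent but not the deletion.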